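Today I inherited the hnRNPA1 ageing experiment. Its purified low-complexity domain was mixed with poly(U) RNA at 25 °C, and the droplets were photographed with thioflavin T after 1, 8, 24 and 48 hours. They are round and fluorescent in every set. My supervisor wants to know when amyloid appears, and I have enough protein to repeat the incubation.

These droplets could look identical with or without amyloid in the tube, since even fresh condensates light up the dye. I therefore won't make brightening a condition. I'll rerun the mixture in a plate reader from time zero, subtract an RNA-plus-dye blank, and follow any clear rise to its plateau. My answer will be the time taken to complete half that rise, across separate preparations. Then I'll examine fresh and aged aliquots by negative-stain electron microscopy. Newly formed, unbranched fibrils alongside a lasting bulk increase will settle the call, whatever the photographs show.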